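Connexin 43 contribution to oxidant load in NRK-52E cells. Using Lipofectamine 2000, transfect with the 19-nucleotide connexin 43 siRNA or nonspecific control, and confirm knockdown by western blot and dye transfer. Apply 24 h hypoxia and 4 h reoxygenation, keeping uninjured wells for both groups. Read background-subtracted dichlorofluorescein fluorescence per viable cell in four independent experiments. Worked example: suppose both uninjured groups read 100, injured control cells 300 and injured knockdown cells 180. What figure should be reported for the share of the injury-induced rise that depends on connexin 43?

The calculation should use the rise above each group's own baseline. Injury adds 200 units in control cells and 80 in knockdown cells, so knockdown removes 120. What matters is whether those 120 units can fairly be assigned to connexin 43.

The siRNA could silence other genes, and a nonspecific control doesn't reproduce its sequence-specific effects. However, even bringing the true share down to half would require off-target protection worth 20 units, and explaining it away would require all 120, with no shift in resting signal. Seed-mediated repression is usually modest, your baselines match, and the blot and dye transfer will establish loss of the intended protein and function. A dominant off-target effect is therefore unlikely, although a second sequence would strengthen the attribution.

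I also considered whether knockdown lasts long enough. Connexin 43 has a half-life of roughly one to five hours, so existing protein clears well within a day or two. Silencing typically lasts roughly four to six days. If hypoxia starts 24 to 48 hours after transfection, you read at 52 to 76 hours, inside that window, and hypoxia slows the division that dilutes the siRNA. Any residual protein would tend to make your estimate conservative.

Finally, dichlorofluorescein, at about 400 daltons, is below the roughly 1,000 dalton limit of connexin channels. Passage between cells leaves the well total unchanged. Escape through hemichannels would preferentially lower the control cells' signal, so it would shrink the difference you see and could not create it.

Report 60%, calculated as (200 − 80)/200, and describe it as the share of the injury-induced rise in fluorescence prevented by connexin 43 knockdown. Calculate it within each of the four experiments and give the mean and its uncertainty.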